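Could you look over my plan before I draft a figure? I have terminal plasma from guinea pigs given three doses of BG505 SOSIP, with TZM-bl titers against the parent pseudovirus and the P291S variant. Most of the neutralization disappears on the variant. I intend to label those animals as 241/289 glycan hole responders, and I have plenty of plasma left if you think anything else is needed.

Hold that label, because P291S also blocks antibodies against neighboring C3/V4. Retitrate against the parent, separate 241, 289 and 465 knock-ins, and mutants at 339, 363, 392, 357–360 and 396. Flag titers below half the parent's.

Loss at 241 with C3/V4 mutants tolerated favors the hole, though fusion-peptide antibodies remain possible. Loss at 357–360 or 396 establishes only "C3-region." Within that group, needing glycans 339/392 while tolerating 241 suggests C3/V4. T465N loss with 241 and 289 tolerated suggests C3/465, but T465N is not a proven discriminator.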